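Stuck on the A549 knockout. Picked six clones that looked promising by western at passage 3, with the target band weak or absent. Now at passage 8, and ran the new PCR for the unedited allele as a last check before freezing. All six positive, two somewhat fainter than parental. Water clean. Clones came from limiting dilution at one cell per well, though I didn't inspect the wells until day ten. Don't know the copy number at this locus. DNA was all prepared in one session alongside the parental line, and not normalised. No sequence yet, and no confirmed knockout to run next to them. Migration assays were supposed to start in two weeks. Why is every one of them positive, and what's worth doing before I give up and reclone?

My best bet is that the PCR also amplifies edited alleles. It hasn't been tested on a knockout, and small indels often still prime, even with plain Taq at the usual 1.5 mM MgCl₂ and particularly with a proofreading enzyme. Don't discard clones on this result.

Next likeliest is real wild-type sequence, from mixed wells or a remaining allele. Day ten is too late to establish clonality, and A549 is roughly triploid. Parental carryover during extraction is also possible, since water only checks the PCR setup. The fainter bands mean little without normalisation.

Freeze all six now. Make fresh DNA with an extraction blank, handling parental separately, then amplify about 600 bp around the cut and Sanger sequence all seven for ICE analysis. Repeat the western on current cells meanwhile. Both should fit within a week.

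Only frameshifts and no protein means go ahead, ideally with two or three clones. Wild type near a third or half with steady, weak protein suggests a remaining allele, which needs retargeting. Returning protein or more than three or four alleles suggests a mixture, which needs subcloning. In-frame edits may also leave protein, and amplicon sequencing will resolve ambiguous traces.

Before reusing the PCR, try plain Taq with an annealing gradient and small MgCl₂ steps around 0.8 to 1.0 mM, since heat and low magnesium both discourage mismatched priming. Results vary between labs, so check that parental amplifies reliably while a sequenced small-indel knockout stays blank.

As insurance, plate the best two at 0.5 cells per well now and inspect them the next day, since subcloning takes three to four weeks.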